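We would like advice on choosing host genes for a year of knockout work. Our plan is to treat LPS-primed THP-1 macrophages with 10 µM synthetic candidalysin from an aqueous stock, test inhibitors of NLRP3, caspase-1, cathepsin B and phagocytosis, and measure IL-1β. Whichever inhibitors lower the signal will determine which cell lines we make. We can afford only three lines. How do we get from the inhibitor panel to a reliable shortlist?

Dissolve the dry peptide directly in neat DMSO before you run the panel, because the solvent can decide your shortlist. Water leaves abundant 2–10 µm particles and makes the preparation about tenfold less cytotoxic. In primed THP-1 cells, blocking NLRP3, caspase-1 or potassium efflux lowers IL-1β release by 10 µM of that material, but not by 1 µM prepared in DMSO. Other labs' results are mixed, so confirm the pattern with your own lot and cells.

1. Add 302 µL of DMSO per mg to obtain 1 mM. Make a small water stock from separate powder for comparison.
2. Dilute each to 10 µM and examine it at 200× next to vehicle.
3. If particles appear, spin 100 µL of that stock at 100 × g for five minutes. Assay the upper 80 µL undiluted and the lower 20 µL diluted fivefold. Expect most of the water stock's activity to sediment.
4. Treat primed cells with each preparation at 0.1, 1 and 10 µM for three hours in serum-free medium. Keep DMSO at 1% everywhere, vehicle included, and measure IL-1β and LDH.
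5. Include parallel wells pretreated for one hour with 2 µM MCC950, and confirm that it blocks the response to nigericin.
6. Run your full panel with the DMSO stock at around 1 µM or below. At 10 µM it releases less IL-1β, possibly because of cytotoxicity.

Cathepsin B and phagocytosis inhibitors reduce both responses, so a hit with either cannot distinguish them. Nor should you dismiss a water-only hit as false. Engulfed particles might trigger NLRP3 as crystals do, or they might deliver concentrated toxin that truly activates it, and neither preparation is proven to be the better model of natural secretion.

Build your shortlist for dissolved candidalysin from the particle-free results, and give NLRP3 one of the three places only if MCC950 reduces that response.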